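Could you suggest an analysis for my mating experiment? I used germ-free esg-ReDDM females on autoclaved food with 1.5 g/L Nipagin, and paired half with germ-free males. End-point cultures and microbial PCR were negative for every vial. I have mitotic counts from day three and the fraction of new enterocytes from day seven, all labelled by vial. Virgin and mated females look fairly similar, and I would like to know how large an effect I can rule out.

You can compare the groups directly. Similar values can mislead in conventionally reared flies, where microbial slime may grow on the virgins' food and stimulate their intestinal stem cells. Your flies were germ-free and stayed so, which removes that cause. Keep your food recipe and use the data you have.

1. Decide what mated/virgin ratio would count as a biologically meaningful change before running the analysis.
2. Average the guts within each vial, keeping mitotic counts and enterocyte replacement separate. Each vial is one replicate.
3. Plot those absolute values, and confirm from your records that the paired females produced offspring.
4. For each measure, divide the mean of the mated vials by the mean of the virgin vials. Obtain a 95% confidence interval, for example by resampling whole vials within each group if you have enough of them.

The upper limit tells you how large an increase remains compatible with your data. If the interval excludes a meaningful change, report no appreciable effect in this germ-free strain at these times. Otherwise, report the estimate as inconclusive.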